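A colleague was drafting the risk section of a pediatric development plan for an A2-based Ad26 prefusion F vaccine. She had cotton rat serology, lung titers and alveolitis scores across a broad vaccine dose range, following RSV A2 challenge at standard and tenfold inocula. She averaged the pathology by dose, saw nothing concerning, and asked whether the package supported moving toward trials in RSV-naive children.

Averaging matched-challenge scores says little about breakthrough disease, because almost every seropositive animal has protected lungs. Tenfold more A2 barely changes that and tends to raise background alveolitis. Before drawing conclusions, she should count animals with both antibodies and lung virus. To obtain enough, she should combine 10⁵ pfu of RSV B Wash 18537 with marginal vaccination at 2×10⁵ to 6×10⁵ particles, confirming that window in a pilot. Higher doses cross-protect. Infected responders then need their own comparison with mock, prior-infection and formalin-inactivated controls. Even reassuring findings cannot exclude infant risk.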